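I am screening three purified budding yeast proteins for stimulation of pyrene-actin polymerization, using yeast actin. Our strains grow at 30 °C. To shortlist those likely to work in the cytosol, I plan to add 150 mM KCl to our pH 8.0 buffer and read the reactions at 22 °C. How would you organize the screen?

Match the yeast cytosol in temperature, pH and salt simultaneously. Run at 30 °C, with the buffer adjusted there to about pH 7 and salt appropriate for yeast. Added KCl alone screens electrostatic binding while omitting conditions that favor assembly, so you could discard a real nucleator. Also test every candidate in your usual buffer with 25 mM KCl as an activity check, normalizing maximum slopes to actin alone in each condition. Mammalian talin-vinculin regains activity in warm, neutral buffer, but your proteins may not, and these paired runs will tell you.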